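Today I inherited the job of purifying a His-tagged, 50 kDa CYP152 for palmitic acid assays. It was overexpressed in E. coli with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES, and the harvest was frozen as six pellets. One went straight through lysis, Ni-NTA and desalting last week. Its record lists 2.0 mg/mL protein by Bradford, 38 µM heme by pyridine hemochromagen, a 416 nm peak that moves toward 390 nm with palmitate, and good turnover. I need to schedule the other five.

The first thing to settle is whether this takes one day or two. Strongly overexpressed CYP152s can come out about half empty even from supplemented cultures. When that happens, it pays to incubate the clarified lysate for 16 hours with 0.02 mg hemin per mg of total protein.

The record answers the question. At 50 kDa, 2.0 mg/mL is 40 µM enzyme, and 38 divided by 40 is 95% occupancy. Bradford is approximate, but nothing here points to a large empty fraction. The substrate shift and turnover support the heme being in the active site. My pellets come from the same harvest, so there is little for added hemin to fill. I'll purify directly, in one day.

1. I'll thaw the pellets on ice and resuspend them in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0.
2. I'll lyse the cells, keeping them cold, and centrifuge out the debris.
3. I'll add polyethylenimine to 0.1% (v/v), spin down the nucleic acids, and keep the supernatant.
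4. I'll load it straight onto equilibrated Ni-NTA, using enough resin for five pellets.
5. I'll wash with 50 mM imidazole, elute with 250 mM, and pool the red fractions that look clean on a gel.
6. I'll desalt into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5.
7. I'll repeat the protein and heme assays on the pool and divide moles of heme by moles of enzyme.
8. I'll look for the Soret peak at 415-416 nm and bands near 536 and 571 nm, confirm the palmitate shift, and measure turnover per heme.

Then I'll freeze aliquots labeled with their heme concentration, so that the assays can start the following morning.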